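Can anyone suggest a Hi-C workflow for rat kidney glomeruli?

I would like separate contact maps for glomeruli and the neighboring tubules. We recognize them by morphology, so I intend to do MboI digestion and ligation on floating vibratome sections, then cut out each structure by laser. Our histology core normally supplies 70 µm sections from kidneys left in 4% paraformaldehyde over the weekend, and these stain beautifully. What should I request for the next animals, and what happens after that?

Above all, request sections of 8–10 µm, about one nuclear diameter. The usual 70 µm is easier to handle, but MboI digestion can be poor above about 10 µm even with both faces exposed. Slow diffusion through crosslinked tissue is a possible, untested explanation. Rely on fixation to keep the sections intact.

1. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C and quench with glycine. Much shorter fixation risks tissue too soft to cut, while days in 4% block even micrococcal nuclease (MNase).
2. Confirm that MNase gives clear nucleosomal bands. This checks fixation only, because MNase also works at thicknesses where MboI struggles.
3. Section at 8–10 µm in ice-cold PBS, initially at 0.5 mm/s and 0.75 mm amplitude.
4. Lyse for 20 min on ice in buffer with 0.2% Tween-20.
5. Incubate in 1.2% SDS for 1 h at 65°C, then in 1% Triton X-100 for 15 min at 37°C. The full hour helps digestion.
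6. Digest with MboI overnight at 37°C.
7. Fill in with biotin for 2 h at 37°C, and ligate for 8 h at 25°C.
8. Stain, microdissect, reverse the crosslinks and prepare libraries.

The cutoff comes from mouse liver with a single restriction enzyme and fixation, so kidney may differ. Before committing samples, take sections of, say, 10, 20 and 40 µm through the reactions. Run undigested, digested and ligated DNA side by side, and choose a thickness where MboI shifts the DNA down into a smear and ligation brings back a tight high-molecular-weight band.

Most nuclei will be sliced, so count two profiles as one cell and treat about 600 profiles as the minimum per library. For roughly 40 kb resolution, aim for 1,500 diploid equivalents, calculated as DNA mass divided by 6 pg. These sections will not suit any follow-up that requires whole nuclei.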